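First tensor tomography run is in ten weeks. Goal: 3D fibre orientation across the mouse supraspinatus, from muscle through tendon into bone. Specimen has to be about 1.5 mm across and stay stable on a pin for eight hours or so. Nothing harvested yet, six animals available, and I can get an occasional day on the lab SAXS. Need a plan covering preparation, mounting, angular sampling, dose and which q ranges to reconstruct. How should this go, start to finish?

I would fix the tissue briefly, leave it mineralised and embed it in paraffin. Wax shrinks spacings but largely preserves orientation, and should stay stable for eight hours. Avoid Technovit 9100, a usual choice for bone, unless your pilot clears it. It can erase the collagen peaks you need while sparing the muscle peaks, though tendon may respond differently from intramuscular collagen.

1. In week 1, confirm beam size, pins and scan overheads with the beamline. Allocate two animals to pilots, three to final specimens and one to reserve.

2. Harvest the pilots now, keeping muscle, tendon and humeral head connected. Measure one shoulder fresh on the lab SAXS. Tie the others at a consistent angle under slight tension and fix in 4% paraformaldehyde for 24 to 48 hours at 4 °C, avoiding longer storage.

3. Allow two to three weeks for graded ethanol, clearing, embedding and checks. Look for anisotropic scattering in all three tissues, and specifically tendon collagen peaks, before and after embedding, since surviving ethanol is no guarantee. Start the final batch by week 5.

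4. In week 8, trim to a 1.5 mm cylinder about 2.5 mm long, checking that muscle remains. Glue it bone down on the pin, and use micro-CT to reject cracked specimens.

5. Start with a 25 µm beam and step, 10 ms exposures and about 250 projections. Take 45 over 180° at zero tilt, then 80, 70 and 55 over 360° at tilts of 15°, 30° and 45°. Expect seven to eight hours with overheads, and use 40 µm if signal is weak.

6. Test dose on a spare by repeating exposures in each tissue until the peaks change, and keep the accumulated scan dose well below that. Repeat one projection hourly to track damage and drift.

7. Record about 0.05 to 3 nm⁻¹ plus transmission. Reconstruct collagen's third order near 0.29 (or sixth near 0.58 where muscle overlaps), the muscle equatorials around 0.2 to 0.5, allowing for shrinkage, and mineral around 0.5 to 2 nm⁻¹, excluding wax peaks. Refine these windows from the pilots. The collagen peaks lie along the fibres and the other two signals across them, so interpret overlapping windows tissue by tissue. Rehearse in MUMOTT beforehand.

If embedding destroys the collagen or muscle signal, use fixed tissue in a sealed, buffer-filled capillary, accepting more risk of movement and radiation damage.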